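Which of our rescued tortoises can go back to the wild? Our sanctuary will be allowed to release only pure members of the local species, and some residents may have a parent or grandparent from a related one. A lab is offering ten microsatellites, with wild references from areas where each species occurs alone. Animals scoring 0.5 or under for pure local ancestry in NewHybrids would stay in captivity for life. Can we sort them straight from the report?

Ask the lab to test its classification first. Small microsatellite panels can call pure animals hybrids, and here that mistake would keep a releasable tortoise captive for decades.

Have them use the wild references to simulate pure tortoises of each species, first- and second-generation crosses, and backcrosses, for example with hybriddetective in R. These should be analyzed just as your animals will be. Ask what share of the pure ones is wrongly flagged and what share of the crosses is caught. Then have your tortoises run in several different batches, always with the references, since a call can depend on which animals are analyzed together.

You can work from the report if wrong flags are rare, the crosses are caught, and your residents are flagged far more often than the simulated pure animals in every arrangement. If many crosses slip through, a "pure" result isn't grounds for release.

If the panel fails, a stricter cutoff is the first adjustment to try. Treat the unresolved tortoises as undecided, have them and both reference groups genotyped at thousands of SNPs, and put forward those that come out pure local.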